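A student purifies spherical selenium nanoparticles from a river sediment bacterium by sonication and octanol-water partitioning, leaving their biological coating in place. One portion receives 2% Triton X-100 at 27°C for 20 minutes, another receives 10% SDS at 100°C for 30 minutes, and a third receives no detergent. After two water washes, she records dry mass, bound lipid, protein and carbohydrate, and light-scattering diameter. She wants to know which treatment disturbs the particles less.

Start from what generates each signal. A chemical assay counts bound material, giving c = component mass/dry particle mass. The estimated fraction removed is therefore f = 1 − c(treated)/c(untreated).

Light scattering measures a diffusion coefficient D, giving diameter d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Define growth as g = d(treated)/d(untreated).

If fully coated particles stick together, c stays constant while D falls, so g exceeds 1 with f at zero. If particles shed material but remain apart, f rises while g stays near 1. Neither quantity determines the other, so she must calculate both.

Thus Triton can remove less of the lipid-rich cap than boiling SDS and still cause more aggregation. It may disturb a stabilizing inner layer, although this is unproven. For SDS, g may stay near 1 or climb with f, an unexplained conflict even within a strain.

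Because outcomes are mixed across laboratories, she should verify the ranking in three independent batches. She should also inspect several electron microscopy fields, since high polydispersity makes d unreliable.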